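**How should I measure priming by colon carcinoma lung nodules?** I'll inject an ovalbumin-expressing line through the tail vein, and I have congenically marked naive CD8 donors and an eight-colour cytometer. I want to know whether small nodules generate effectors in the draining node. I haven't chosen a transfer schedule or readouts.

**Best answer.** Your model begins with a disturbance, and anything measured soon afterwards may reflect that disturbance more than the settled state. Here, dying injected cells might stimulate antigen-presenting cells, making an immediate transfer flatter your nodules.

In lung-seeded melanoma, small established nodules can trigger naive CD8 cells in tumor-free nodes without yielding much IFNγ, even when growth isn't progressive. The good day 1 response is probably an injection artifact. Reports from other labs are mixed, and for carcinoma this is only a suspicion to test.

Transfer on days 1, 7 and 14, with unchallenged controls, treating day 1 as the positive control. Read CD69 at 24 hours and, in parallel mice, IFNγ at five days after five hours of peptide restimulation. Preserved CD69 with falling IFNγ would suggest your established nodules are recognised but prime incompletely.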